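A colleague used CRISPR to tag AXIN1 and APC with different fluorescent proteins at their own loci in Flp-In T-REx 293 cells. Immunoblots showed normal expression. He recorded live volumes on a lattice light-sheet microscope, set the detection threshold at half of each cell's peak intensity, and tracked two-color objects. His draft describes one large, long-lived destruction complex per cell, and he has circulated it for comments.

The host line is a HEK293 derivative, so it should be assumed to express adenoviral E1B-55k. In HEK293, that protein packs AXIN1, APC, DVL2 and tankyrase into typically one 1–4 µm aggregate beside the nucleus. This happens at endogenous levels, so knock-in tags and normal blots do not exclude it. His threshold compounds the risk, because the brightest body sets a bar that dim foci cannot reach.

Engineered derivatives show obvious bodies in some labs and largely diffuse signal in others, and position is not diagnostic. He therefore needs to examine this clone directly.

1. He should fix cells after recording, stain E1B-55k in a spare channel, and match the stained volumes to the final frames. Cells without E1B-55k provide the background threshold.
2. He should make a solid 3D mask by filling the E1B-55k shell, with a margin reflecting optical resolution and alignment error. The approach lacks benchmarking, so the matches need visual review.
3. Tracks ending in the mask should be reported as E1B-associated, regardless of diameter. Detection should then be rerun with those bodies excluded from threshold setting.
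4. He should film cells given either of two independent E1B-55k siRNAs or a control, confirming depletion on a blot at roughly 72 hours. Dispersal would show dependence on E1B-55k. Rod-shaped remnants also belong in the mask.
5. Each condition needs at least 100 cells, with separate values for aggregates, other foci and diffuse fluorescence.
6. The conclusion needs testing in an unrelated, E1B-55k-free line with normal WNT signaling, because discarding tracks does not restore the cytoplasmic protein pool.

For now, the movies show a persistent body containing AXIN1 and APC. They do not establish that it degrades β-catenin, or that cells have only one complex, since many could be too small or faint to track.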